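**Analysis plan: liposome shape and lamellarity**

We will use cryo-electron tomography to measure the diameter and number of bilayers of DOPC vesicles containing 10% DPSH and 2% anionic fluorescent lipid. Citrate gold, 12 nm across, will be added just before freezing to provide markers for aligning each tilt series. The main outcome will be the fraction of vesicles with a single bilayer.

We will align each tilt series on gold particles spread through the ice, then reconstruct the volume and count bilayers. These negative vesicles repel citrate gold despite their thiols, so a study needing gold on the membrane would first make them positive with 25% DOTAP by mass or temporary acidification. Our gold serves only for alignment, and free particles do that job well. Changing the lipids or pH would bring no benefit and could disturb the structures being measured. We will therefore mix the gold with untreated vesicles and freeze as usual.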